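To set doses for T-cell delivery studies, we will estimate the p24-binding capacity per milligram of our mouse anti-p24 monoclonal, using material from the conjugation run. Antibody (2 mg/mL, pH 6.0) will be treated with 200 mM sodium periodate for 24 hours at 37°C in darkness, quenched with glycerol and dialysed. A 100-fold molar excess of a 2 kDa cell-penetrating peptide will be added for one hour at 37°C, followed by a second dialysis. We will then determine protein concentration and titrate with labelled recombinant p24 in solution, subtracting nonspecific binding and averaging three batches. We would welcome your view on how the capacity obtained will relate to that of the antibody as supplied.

Let's follow one antibody molecule. Within minutes of meeting periodate, its Fc sugars begin opening into aldehydes. Roughly 10 mM for under an hour would normally suffice, but we leave it in twenty times that concentration for a day at 37°C, several hundred times the usual exposure.

As the hours pass, its accessible methionines oxidise, followed by tryptophans and tyrosines, which commonly line binding sites. Its aldehydes can also react with neighbours' lysines, encouraging aggregation. Darkness does not prevent this, and glycerol and dialysis repair nothing. The peptide then arrives and might obstruct a site, although attachment mainly at the Fc makes that a smaller concern.

By the time our molecule meets p24, it may no longer bind, yet if soluble it still counts as protein. Subtracting background and averaging three equally damaged batches will not correct that.

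We should therefore expect capacity per milligram to be substantially below that of the supplied antibody, whose ceiling is roughly 13 nmol, or 0.32 mg, of p24. The size of the loss depends on the clone and needs measuring. We should titrate untreated, oxidised-only and conjugated antibody to saturation, and try about 10 mM periodate for 30 minutes in the cold before setting doses.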